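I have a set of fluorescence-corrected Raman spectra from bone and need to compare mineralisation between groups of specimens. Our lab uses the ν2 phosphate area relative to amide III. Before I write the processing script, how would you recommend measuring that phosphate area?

Have the script fit 375–500 cm⁻¹ with five non-negative Gaussians. Four represent phosphate, starting around 420, 430, 450 and 460 cm⁻¹. The fifth, held within 388–397 cm⁻¹, captures an overlapping shoulder from the organic matrix. Constrain the phosphate widths so that they leave this shoulder alone, then total only those four areas.

Straight integration would treat the shoulder as mineral, flattering your least mineralised specimens most. Don't pin the baseline on it (380–410 cm⁻¹) either, as that removes phosphate. Any baseline anchors belong near 370–378 and 495–505 cm⁻¹.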